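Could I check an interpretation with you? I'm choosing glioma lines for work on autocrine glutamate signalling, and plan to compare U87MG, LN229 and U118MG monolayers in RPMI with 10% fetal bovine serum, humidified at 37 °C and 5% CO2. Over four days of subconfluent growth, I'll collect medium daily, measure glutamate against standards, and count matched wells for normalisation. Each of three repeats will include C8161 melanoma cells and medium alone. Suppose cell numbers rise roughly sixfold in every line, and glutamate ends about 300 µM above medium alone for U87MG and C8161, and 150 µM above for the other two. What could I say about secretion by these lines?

Let's start with what has to be accounted for. An extra 150 to 300 µM is 150 to 300 nmol of glutamate in each millilitre. Could dying cells have spilled that much? If we take a rough cell volume of 2 pL and internal glutamate of 10 to 20 mM, a million cells hold 20 to 40 nmol. A subconfluent culture might have half a million cells per millilitre, so lysing all of them would add only about 10 to 20 µM. We would need to destroy the final population many times over, which is implausible in cultures growing sixfold.

Next we can ask whether the medium supplies the signal. RPMI already contains about 136 µM glutamate, serum adds some, and glutamine deteriorates at 37 °C. But spontaneous breakdown gives mainly pyroglutamate, and medium incubated alongside the cells accounts for both the starting level and cell-free drift.

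Then we have the comparison between lines. Similar fold growth means that, with equal seeding and volumes, the cultures have had similar numbers of cell-days in which to release glutamate. U87MG would need about twice as many cells throughout to explain away its lead, and your matched counts will show that directly. We should divide the accumulated amount by the area under the growth curve, allowing for any medium removed.

So we can say that all three glioma lines show net glutamate release by living cells under these conditions. Given comparable counts, U87MG matches C8161 and releases about twice as much as LN229 and U118MG. That makes U87MG a sensible first choice, with the other two serving as lower secretors, though not as negative controls. Whether the glutamate acts back on the cells is the next experiment, using receptor expression and blockade.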